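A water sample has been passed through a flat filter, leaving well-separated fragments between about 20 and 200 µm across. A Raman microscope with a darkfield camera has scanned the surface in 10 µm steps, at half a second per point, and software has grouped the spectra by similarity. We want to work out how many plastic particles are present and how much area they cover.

Counting polymer pixels will probably understate number, perhaps twofold, and area, perhaps threefold. Signal weakens towards edges, so brief exposures leave rims unassigned. A disc of radius r losing a rim of width w retains (1 − w/r)² of its area, and vanishes when r ≤ w.

Geometry should therefore come from a darkfield image, with automatic outlines validated against hand marking. Identity comes from one 20 s spectrum near each centre. Count the library-confirmed plastics and sum their optical areas. Losses differ between laboratories, so compare your map with these totals.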